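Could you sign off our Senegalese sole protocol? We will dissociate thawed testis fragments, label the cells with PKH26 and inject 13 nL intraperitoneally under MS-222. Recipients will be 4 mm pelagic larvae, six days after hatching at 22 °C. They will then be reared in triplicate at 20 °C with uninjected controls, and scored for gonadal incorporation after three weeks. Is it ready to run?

Most of it is routine, but I would question taking recipients at the very beginning of the workable range. I assume that you want to get in before immunity matures. The difficulty with optimising against one barrier is that others can move in the opposite direction. Transplanted cells need somewhere to lodge, and an immature organ may not yet provide it.

In your fish that organ is the gonad, which may be receptive only for a short spell. The mechanism is uncertain, but the practical effect is that six-day larvae give about 10% incorporation or less, where a better stage gives roughly 27%. Your controls would not expose this loss, because they receive no cells. You could easily end up blaming the thaw or the person holding the needle.

Please postpone the injections by about four days, to the onset of metamorphosis. Keep the larvae at 22 °C until then, examine some each morning, and thaw when they are about 5.2 mm and just beginning to change. An eye that has started migrating is no reason to discard a larva. Don't let the date slide much further, though, as the advantage has gone by about day 16, and leave out any fully settled individuals. The best day may lie a little to either side of day 10, but with that as your target the protocol can go ahead.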